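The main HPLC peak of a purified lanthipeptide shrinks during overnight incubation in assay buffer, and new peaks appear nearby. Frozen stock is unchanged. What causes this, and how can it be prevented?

The likeliest cause is oxidation of thioether bridges or methionine, which usually gives slightly earlier peaks. LC-MS will show gains of 16 or 32 Da. Use fresh, degassed buffer, exclude light and add 0.1 mM EDTA if the assay tolerates it.

If your buffer contains thiols, suspect addition to Dha or Dhb (+78 for mercaptoethanol, +154 for DTT, +307 for glutathione), and omit them or try low TCEP. A gain of 18 suggests hydration or hydrolysis, while unchanged mass suggests isomerization. Both generally slow with cooling and mildly acidic pH.

Compare water, your usual buffer and fresh pH 6 buffer overnight in low-binding tubes. If the assay conditions can't change, add freshly thawed peptide last and shorten the incubation.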